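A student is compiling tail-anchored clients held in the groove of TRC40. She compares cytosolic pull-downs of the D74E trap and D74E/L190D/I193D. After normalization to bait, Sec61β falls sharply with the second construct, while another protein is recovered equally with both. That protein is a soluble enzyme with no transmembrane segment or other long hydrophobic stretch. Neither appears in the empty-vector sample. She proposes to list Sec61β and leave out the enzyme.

Question 1. When would equal recovery with these two baits be a poor reason to exclude a protein?

Answer. It would be a poor reason for a tail-anchored protein with a central transmembrane histidine. The aspartate groove can retain such proteins, possibly through its negative patch, although that mechanism is unproven. One would then test D74E/L190K/I193K before calling the interaction groove-independent.

Question 2. Does that concern apply to the enzyme?

Answer. It does not. The enzyme has no transmembrane segment for either version of the groove to hold, so it cannot be a tail-anchored client. Its unchanged recovery has the usual reading, which is association by some other means, directly or through a partner. The lysine mutant is unnecessary for this decision.

Question 3. What should she report?

Answer. She should list Sec61β and omit the enzyme, as proposed. The fall in Sec61β per unit of bait supports ordinary groove binding and shows that the control works. Its ability to reach membranes by backup routes does not alter that conclusion.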